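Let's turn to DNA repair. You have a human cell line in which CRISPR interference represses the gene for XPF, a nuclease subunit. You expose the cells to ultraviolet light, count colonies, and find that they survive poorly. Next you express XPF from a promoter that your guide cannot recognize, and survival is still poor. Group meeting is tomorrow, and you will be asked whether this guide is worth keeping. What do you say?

Say that you need another experiment, and think about what newly made XPF has to do. It must pair with ERCC1, because each depends on the other for stability. Your guide left the ERCC1 gene alone, but that does not guarantee a pool of spare ERCC1 protein. Added XPF that finds no partner may clump or be degraded. A good guide can therefore give you a failed rescue.

So put both subunits in together. Give the repressed cells empty vector, XPF, ERCC1, or the two at once, and plate a non-targeting control beside them. Give control cells ERCC1 and the pair as well, to catch effects of excess protein. With ERCC1 present, find the smallest XPF dose that brings survival back to normal.

If only the pair brings the colonies back, you have evidence that the guide was acting on target. I can't promise that outcome, since direct evidence for this behavior is sparse and cells with enough partner will rescue unaided. Check yours by blotting soluble and total XPF with and without added ERCC1.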